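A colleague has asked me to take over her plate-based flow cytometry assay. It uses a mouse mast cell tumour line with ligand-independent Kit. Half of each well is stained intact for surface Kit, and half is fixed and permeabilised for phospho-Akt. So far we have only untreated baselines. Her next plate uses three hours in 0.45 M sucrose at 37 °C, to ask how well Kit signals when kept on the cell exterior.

Above all, I must block raft uptake at the same time as clathrin uptake. Sucrose by itself can push active Kit into the raft pathway, where it is degraded over the span of this assay. A dimmer phospho-Akt peak might then just reflect missing receptor, and using a cytometer does nothing to change that.

I'll redraw the plate around 1 µg/mL filipin plus 50 µM Pitstop 2, dispensed together and present for all three hours. Sucrose could serve as the clathrin blocker, but I'd rather avoid osmotic stress in a signalling experiment. Three more columns will hold vehicle, Pitstop 2 only and filipin only. I'll include a viability dye because filipin can damage membranes, and stain total Akt for normalisation.

Intact-cell staining shows what is outside, but can't tell me how much of the whole mature pool survived. I'll therefore lyse matching cultures and check that the 160 kDa band, corrected for loading, matches vehicle.

The combination has little evidence behind it, and findings elsewhere disagree. My first plate will be a pilot to see whether I get both surface Kit and a preserved band.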